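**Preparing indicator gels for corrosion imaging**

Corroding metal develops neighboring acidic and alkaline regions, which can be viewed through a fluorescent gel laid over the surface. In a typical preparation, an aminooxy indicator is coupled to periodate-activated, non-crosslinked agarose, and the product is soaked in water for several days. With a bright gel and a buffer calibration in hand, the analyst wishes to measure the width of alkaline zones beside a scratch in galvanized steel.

Much of the fluorescence in water-washed agarose can come from unattached dye, even after weeks and despite nonfluorescent washings. Its movement distorts the zones being measured.

Effective removal involves dissolving the polymer. With light excluded, 150 mg (dry mass) is rinsed on a solvent-resistant filter with water (100 mL), acetone (150 mL) and DMSO (5 mL), then completely dissolved in DMSO (20 mL, about 90 minutes). Acetone is added until precipitation ceases. The solid is collected, rinsed with acetone (100 mL) and soaked overnight in acetone (200 mL). After filtration and final rinses with water (50 mL) and acetone (100 mL), it is air-dried for two days.

Since few dyes have been examined, each preparation is verified by fluorescence recovery after photobleaching. Several 10 µm spots in a recast 1.5% gel are bleached and followed confocally for 500 seconds, one for 1–2 hours. The proportion of bleached signal that returns estimates the mobile fraction. Water-washed gel serves as a positive control, and any recovery in purified material requires another cycle.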